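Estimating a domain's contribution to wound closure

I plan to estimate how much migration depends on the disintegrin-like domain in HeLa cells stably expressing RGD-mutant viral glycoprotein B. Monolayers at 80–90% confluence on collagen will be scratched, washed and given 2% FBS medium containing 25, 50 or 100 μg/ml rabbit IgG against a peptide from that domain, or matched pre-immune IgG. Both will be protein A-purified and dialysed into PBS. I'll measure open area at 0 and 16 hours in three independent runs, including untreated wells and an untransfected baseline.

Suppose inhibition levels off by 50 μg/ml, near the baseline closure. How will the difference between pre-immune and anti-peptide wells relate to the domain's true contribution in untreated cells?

Let's follow the antibody from serum to cell. Protein A collects total IgG, so only a small fraction recognises our peptide, and less may recognise the folded domain. Some could also be internalised over 16 hours. If that left many domains unblocked, we would underestimate their contribution. But doubling the dose from 50 to 100 μg/ml adds nothing, so supply isn't limiting. A plateau alone could conceal an inaccessible pool, perhaps beneath the cells, but ours lies near the untransfected baseline, leaving little activity for that pool to explain.

Next we ask what else the IgG could do. Dialysis removes the elution buffer, pre-immune IgG matches the protein load, and untreated wells show whether that load matters. Bound antibody could also obstruct neighbouring regions or clear glycoprotein B from the surface, which pre-immune IgG wouldn't mimic. To inflate our estimate substantially, though, another part of the protein would have to drive much of the extra migration. With RGD, the obvious alternative integrin-binding site, already disabled, that is possible but not the likeliest reading.

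Finally, we turn open areas into closure. Ordinary crawling on collagen and background division occur in both sets of wells, so they largely subtract out.

We should therefore expect the pre-immune minus anti-peptide closure at 50–100 μg/ml to approximate the domain's true contribution, with pre-immune wells tracking untreated ones. Here that amounts to nearly all the closure above the untransfected baseline.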